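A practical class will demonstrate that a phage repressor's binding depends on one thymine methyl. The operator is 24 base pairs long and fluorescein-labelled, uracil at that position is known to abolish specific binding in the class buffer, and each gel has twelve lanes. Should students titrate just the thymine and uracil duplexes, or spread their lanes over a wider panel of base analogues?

The exercise removes one group and reads only overall binding. Such tests can mislead when another interaction makes up the loss. A repressor can bind uracil DNA almost normally despite recognising the missing methyl, apparently by settling into a different complex, and the methyl is then wrongly dismissed.

That error requires an alternative good enough to keep the protein bound. Here uracil abolishes specific binding under the very conditions to be used, so nothing is standing in for the methyl.

Use the two duplexes. Give each six lanes, one without protein and five spanning the normal operator's Kd, and have students compare the fractions shifted.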